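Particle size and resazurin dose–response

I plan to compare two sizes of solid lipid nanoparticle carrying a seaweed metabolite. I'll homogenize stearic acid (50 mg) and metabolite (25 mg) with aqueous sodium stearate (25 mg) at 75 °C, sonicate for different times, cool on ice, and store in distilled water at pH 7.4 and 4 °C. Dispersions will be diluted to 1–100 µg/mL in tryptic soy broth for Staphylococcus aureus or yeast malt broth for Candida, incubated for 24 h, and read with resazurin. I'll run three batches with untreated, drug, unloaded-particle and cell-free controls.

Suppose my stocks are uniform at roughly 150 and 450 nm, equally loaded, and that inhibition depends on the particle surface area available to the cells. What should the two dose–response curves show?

At equal mass, 150 nm particles have three times the area of 450 nm particles, so their curve should sit about threefold lower in concentration, provided those sizes survive in broth.

That is doubtful because sodium stearate stabilises them only by charge, with no polymer coat. Tryptic soy broth contains over 0.1 M salt, which shrinks the screening length to about 1 nm. Yeast malt broth, at around pH 6.2, will protonate much of the surface stearate, and calcium and magnesium in either medium form insoluble soaps. Adsorbed peptides might give some protection, but I wouldn't rely on it. At the upper doses, unprotected particles can collide and clump within minutes to hours, with the smaller, more numerous ones doing so fastest. Accessible area would then depend on the aggregates for most of the incubation, and your controls would not reveal this.

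I would expect weakened, largely overlapping curves, possibly flattening at high doses, without a clean threefold shift. That would not show that surface area is unimportant. Measure size in each broth at assay temperature at 0, 1 and 24 h, against broth blanks. If it grows, add a steric stabiliser such as Poloxamer 188 and confirm that the sizes remain distinct before comparing them.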